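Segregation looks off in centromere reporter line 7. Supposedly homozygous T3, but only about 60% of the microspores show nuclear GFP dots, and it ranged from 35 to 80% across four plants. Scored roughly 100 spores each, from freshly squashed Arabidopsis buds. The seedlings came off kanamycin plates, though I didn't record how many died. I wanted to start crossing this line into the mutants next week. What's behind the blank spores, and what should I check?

My best bet is mixed spore stages or squash damage, since both can hide the dots. Check your promoter, because WOX2 only labels spores from the late uninucleate stage. Hemizygosity or silencing comes next, although a single hemizygous insert should give a steady 50%.

The quickest test is to tease enlarged, vacuolate spores with one nucleus into buffer without pressure and take z-stacks, alongside a reliable line. Tetrads and young spores can lack reporter signal yet show one green autofluorescent dot. This may not hold everywhere, so check a nontransgenic bud series too.

- If nearly all late spores have dots, blame the scoring and stick to intact spores of that stage.
- A steady 50% means a hemizygous plant, which kanamycin survival doesn't exclude. Pick a homozygous sibling.
- Erratic patterns, with patchy root signal if your promoter is active there, suggest silencing, so switch lines.

Also replate about 100 seeds from the original packet on kanamycin, expecting a quarter to bleach if one insert is segregating. Cross next week with any plant whose late spores are nearly all positive, and check GFP in the F1.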